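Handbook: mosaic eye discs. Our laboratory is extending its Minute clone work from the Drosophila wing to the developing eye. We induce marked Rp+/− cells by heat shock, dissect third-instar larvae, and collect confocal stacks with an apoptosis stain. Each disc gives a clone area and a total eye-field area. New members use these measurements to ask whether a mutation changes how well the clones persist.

1. Sort larvae into males and females before dissection, and keep them apart throughout. In the wing pouch, Minute coverage is substantially lower in males, so pooling can make a female-rich genotype look rescued.
2. Compare control brothers and sisters from one vial first. The wing evidence comes from a single laboratory, and neither the size nor the direction of a gap can be assumed for the eye.
3. Divide clone area by eye-field area, then compare each mutant with controls matched for sex and heat shock. Coverage shifts between batches even within one sex.
4. Score the apoptotic fraction of Minute cells within about two cell diameters of wild-type tissue, and separately in clone centres. Include basal sections so that dying cells are not missed. In the wing, border death does not detectably differ by sex, so area alone would mislead you about killing.
5. Read the two measures together. Reduced coverage with steady border death points towards growth.
6. If the sexes differ, check induction using neutral clones and autosomal hs-FLP. The wing gap is absent with the former and persists with the latter, which argues against FLP dosage.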